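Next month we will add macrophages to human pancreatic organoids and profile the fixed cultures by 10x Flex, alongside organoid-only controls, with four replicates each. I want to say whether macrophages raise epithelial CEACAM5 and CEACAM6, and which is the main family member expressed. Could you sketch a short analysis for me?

A quick ranking could name the wrong main CEACAM, and mistake one probe's signal for three agreeing. Default Flex sums hide that a single probe can dominate. From the raw probe matrix, pool counts per cell type and sample, then compare probe totals and normalized co-culture fold changes. Concordant changes let you keep the sums. Use a second assay for discordance beyond replicate scatter, probes too sparse to judge, or macrophage signal clearly above ambient. Whatever that check shows, confirm the CEACAM5 versus CEACAM6 ranking independently before naming either as the main one.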